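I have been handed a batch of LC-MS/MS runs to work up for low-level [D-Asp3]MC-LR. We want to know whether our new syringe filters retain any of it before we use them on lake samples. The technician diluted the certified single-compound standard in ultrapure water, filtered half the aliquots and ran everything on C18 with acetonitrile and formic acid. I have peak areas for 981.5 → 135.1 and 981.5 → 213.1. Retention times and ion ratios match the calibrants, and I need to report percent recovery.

Can I trust 135.1 here? It misleads when a natural extract rich in MC-LR also carries isomers lacking an Adda backbone methyl. Those can coelute with [D-Asp3]MC-LR and give both generic fragments, so I would then quantify on 539.3 and qualify on 375.2. But these vials hold only the certified compound in ultrapure water. Nothing brings those isomers in, and the existing transitions are right for the job. I will quantify on 135.1, confirm with 213.1, and report recovery as the filtered concentration divided by the unfiltered concentration, times 100.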